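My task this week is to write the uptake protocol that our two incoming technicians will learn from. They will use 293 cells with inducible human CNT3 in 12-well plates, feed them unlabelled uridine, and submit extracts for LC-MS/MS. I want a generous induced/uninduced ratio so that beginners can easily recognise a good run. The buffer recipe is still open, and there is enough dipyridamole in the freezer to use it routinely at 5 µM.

That freezer stock would cost the trainees half their ratio. Here, 5 µM dipyridamole increases uninduced readings nearly four times over, while induced readings only double. A beginner watching the induced wells would mistake that for an improvement.

Nitrobenzylthioinosine (NBMPR) leaves controls low and gives a little more than twentyfold, and omitting inhibitor does almost as well. My protocol will therefore read: "Add 50 nM NBMPR with 10 µM uridine to all wells for 10 minutes at 37 °C. Divide induced by uninduced signal. If NBMPR runs out, continue without inhibitor."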